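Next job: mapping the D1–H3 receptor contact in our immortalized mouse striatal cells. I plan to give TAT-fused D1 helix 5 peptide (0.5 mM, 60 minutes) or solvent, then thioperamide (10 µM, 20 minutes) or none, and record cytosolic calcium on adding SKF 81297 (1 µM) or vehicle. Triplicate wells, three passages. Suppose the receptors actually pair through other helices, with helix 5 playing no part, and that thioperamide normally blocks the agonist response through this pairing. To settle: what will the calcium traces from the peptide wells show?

A TAT-fused helix works by inserting its hydrophobic segment into the membrane, where it can compete with the matching receptor helix. The same design, a strongly cationic tag on a hydrophobic stretch, also resembles a membrane-lytic peptide. Could it disturb the assay whatever its sequence? At the low micromolar concentrations normally used, that effect is often small. But 0.5 mM is roughly a hundred times higher, and an hour at that level is likely to permeabilize the cells, with some peptide aggregating as well.

The peptide wells will therefore probably show raised or drifting baseline calcium, loss of indicator, and a weak or absent response to SKF 81297, with or without thioperamide. Even wells given vehicle instead of agonist should look abnormal. If some cells still respond, their thioperamide block may be weakened nonspecifically, which could falsely implicate helix 5. The solvent wells should show the normal calcium rise and its block, but they cannot control for peptide damage.

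Before running the three passages, titrate the peptide over roughly 1 to 10 µM and choose a dose that preserves baseline calcium, propidium iodide exclusion and the response to SKF 81297 alone. Include a scrambled or unrelated TAT-helix at the same concentration. At a tolerated dose, if helix 5 plays no part, the peptide wells should match the solvent wells, with an agonist response that thioperamide still blocks.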